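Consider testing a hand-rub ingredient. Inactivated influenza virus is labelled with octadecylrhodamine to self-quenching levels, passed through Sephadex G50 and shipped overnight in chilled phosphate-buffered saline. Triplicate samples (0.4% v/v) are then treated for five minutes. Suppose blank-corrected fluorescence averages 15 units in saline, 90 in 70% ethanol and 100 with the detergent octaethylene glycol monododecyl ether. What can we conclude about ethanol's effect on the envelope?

Rhodamine's brightness depends on its solvent, so readings in 70% ethanol and aqueous detergent are not on exactly the same scale. Could that alone produce the rise? It would have to brighten the dye sixfold while leaving it crowded in an intact membrane, whereas ordinary solvent effects on this fluorophore are roughly twofold or less. Most of the increase must come from dye molecules moving apart. Ethanol can do that by dissolving the dye out of the envelope, but at 70% it also disorders and extracts the surrounding lipids, which is the damage being tested. The low saline reading shows that the label remained well quenched after shipping.

Taking saline as zero and detergent as complete disruption, ethanol gives (90 − 15)/(100 − 15), or about 88% of the detergent response. This is an approximate measure of dequenching, so the gap between 90 and 100 should not be read as a fraction of intact particles. We can conclude that 70% ethanol extensively disrupts the influenza envelope within five minutes.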